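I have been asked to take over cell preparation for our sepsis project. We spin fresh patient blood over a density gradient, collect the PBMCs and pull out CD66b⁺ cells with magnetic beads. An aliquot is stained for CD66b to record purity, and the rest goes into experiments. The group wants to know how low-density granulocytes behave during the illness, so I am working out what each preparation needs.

I must stain for CD14 alongside CD66b, before and after every selection. In sepsis, the beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells (M-MDSC-like if HLA-DR is low) together with CD66b-high CD14⁻ granulocytic cells (PMN-MDSC-like). Both score as CD66b⁺, so purity cannot justify calling the product low-density granulocytes. I will plot the two markers on live singlets, leaving monocytes inside the scatter gate, and report both percentages per patient, since the usual proportions are poorly established. For conclusions about granulocytes alone, I will sort the CD66b-high CD14⁻ cells.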